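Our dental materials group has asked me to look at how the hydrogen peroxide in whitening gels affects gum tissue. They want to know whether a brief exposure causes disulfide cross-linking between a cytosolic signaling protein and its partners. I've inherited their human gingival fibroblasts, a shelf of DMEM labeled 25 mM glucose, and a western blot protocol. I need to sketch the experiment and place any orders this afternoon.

First I need to order 5.6 mM glucose DMEM, so that I can grow the fibroblasts in it ahead of time and expose them in it too. That is also close to blood glucose. With only the medium on the shelf, I might report no cross-linking simply because well-fed cells erased the bonds, presumably using NADPH. I can't count on a quick change into buffer to undo that history.

I'm borrowing this concern from sparse evidence on overexpressed p53 in HEK293T cells, so I'll keep a 25 mM arm to see whether it applies here. With no established adaptation period, I'll try one night and several days. Unexposed dishes in each arm will show whether lowering glucose causes oxidation by itself, and roughly 200 µM diamide will test my detection.

I'll collect early, giving the cells five minutes at 37°C in PBS with 100 mM N-ethylmaleimide before adding lysis buffer with 100 mM iodoacetamide. Then I'll pull down the protein and look for heavy bands that reductant returns to monomer. The group will get results labeled by glucose level.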